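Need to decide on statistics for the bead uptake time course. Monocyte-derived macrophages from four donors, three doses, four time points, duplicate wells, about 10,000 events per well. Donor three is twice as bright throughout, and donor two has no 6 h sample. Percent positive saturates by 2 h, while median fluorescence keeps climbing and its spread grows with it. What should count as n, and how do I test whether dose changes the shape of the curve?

Your n is four donors. Wells are technical replicates, and events only make each well's median more precise. Use the median fluorescence of all live single macrophages, subtract the matching no-bead background, take logs and average the duplicates. Logging handles the growing spread and turns donor three's twofold brightness into a constant offset, so that donor stays in. Keep percent positive as a descriptive result, since it saturates.

I'd fit a mixed model with dose, time and their interaction as fixed effects and donor as a random effect. Treat dose and time as categories, so you assume no particular curve. In R with lmerTest, that is lmer(logMFI ~ dose * time + (1 | donor)), followed by anova with Kenward-Roger degrees of freedom for the small sample. Add (1 | donor:time) if each time point was harvested as a separate plate or batch. The model accommodates donor two's missing 6 h sample without imputation, provided the loss was unrelated to uptake. Prism's mixed-effects analysis also works, whereas ordinary repeated-measures ANOVA would lose that donor.

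The dose by time interaction is your test of shape. On the log scale, parallel curves mean dose multiplies uptake by the same factor throughout, while an interaction means that factor changes, as when the top dose plateaus earlier. Leave the no-bead controls out of this test, because their flat line would create a trivial interaction. Check the residuals, then follow up with one planned contrast, such as the high to low dose ratio at the last time versus the first, with its 95% confidence interval.

For something simpler, calculate each donor's late to early log ratio at each dose, using times everyone has, and compare those by repeated-measures ANOVA. Avoid a Wilcoxon test, which cannot give a two-sided p below 0.125 with four pairs.

Plot each donor's curves on a log axis. With four donors, a nonsignificant interaction is weak evidence that the shapes match.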